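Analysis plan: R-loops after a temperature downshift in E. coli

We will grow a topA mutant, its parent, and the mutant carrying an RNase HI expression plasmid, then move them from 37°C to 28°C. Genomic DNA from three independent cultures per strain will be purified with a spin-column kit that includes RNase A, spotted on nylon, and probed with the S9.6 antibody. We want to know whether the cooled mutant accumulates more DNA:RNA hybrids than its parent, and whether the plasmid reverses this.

The outcome will be the signal that RNase H removes from DNA treated with RNase III.

Raw intensity is unsuitable because S9.6 also binds double-stranded RNA (dsRNA), which can survive the kit's RNase A. This RNA can be most abundant in the mutant and decline with RNase HI overproduction, so even a perfect rescue would not identify the signal as hybrid. R-loops may cause structured rRNA fragments to accumulate, although that explanation is unproven.

1. Extract all cultures identically, using half the usual RNase A because it can also attack hybrids.
2. Prepare two 300 ng aliquots of every preparation in RNase III buffer.
3. Add 2 units of RNase III, which digests dsRNA, to both. Add RNase H to one.
4. Prepare a third, equal aliquot without enzymes, and incubate all three for three hours at 37°C.
5. Extract with phenol/chloroform and precipitate with ethanol.
6. Spot half of each aliquot on one membrane, keeping DNA amounts equal. Probe with S9.6 and image below saturation.
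7. For each culture, calculate: hybrid signal = signal after RNase III − signal after both enzymes.
8. Compare these differences between strains. Do not use the parent as a common background, because each strain may carry a different amount of dsRNA.

Double digests should be nearly blank. Otherwise, we will repeat them with more enzyme or a longer incubation, and no remaining signal will count as hybrid. The size of the contamination is poorly documented in bacteria, so we will estimate it for each strain from the drop between the enzyme-free and RNase III spots.

If the calculated hybrid signal rises in the mutant and falls with the plasmid, the rescue will then support R-loop accumulation. Comparisons will be reported as semiquantitative and limited to hybrids that survive extraction. A blank parental spot will not exclude rare or transient R-loops.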